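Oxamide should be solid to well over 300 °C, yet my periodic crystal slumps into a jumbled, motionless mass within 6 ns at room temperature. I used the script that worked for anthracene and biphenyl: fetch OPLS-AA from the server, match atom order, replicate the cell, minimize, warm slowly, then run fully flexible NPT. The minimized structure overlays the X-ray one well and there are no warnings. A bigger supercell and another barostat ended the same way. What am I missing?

My best bet is the server's charges. LigParGen calculates CM1A-based charges for each molecule, so its "OPLS-AA" is effectively a different force field from the tabulated one. For urea, they appear strong enough to collapse the crystal into a dense glass, and oxamide may behave similarly. Aromatic hydrocarbons barely test hydrogen bonding, which holds oxamide together, and minimization only finds the nearest minimum, so a good overlay proves little.

Check these in order:

1. The charges may be too strong. Compare them with tabulated OPLS-AA amide values, especially on N, H and O. Then try the tabulated values or RESP charges, keeping both halves equivalent and the molecule neutral.
2. The torsions may be wrong. Oxamide should stay trans and planar, but its central torsion may be generic. Compare it with a DFT scan, refit after any charge change, and check the amide impropers.
3. The script may mishandle electrostatics, which hydrocarbons can forgive. Confirm PME, 1-4 scaling of 0.5 and geometric combining rules.

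The most direct test is to rerun the X-ray structure for at least 10 ns, changing only to tabulated charges. Meanwhile, plot density, central dihedrals and hydrogen bond counts from your existing trajectory. Twisting before bonds are lost suggests torsions, while flat molecules jumbling at excessive density suggest nonbonded terms. Confirm by rerunning with the dihedrals restrained. Also minimize the collapsed structure: an energy below the minimized crystal's means the model favors the wrong packing.

If repairs fail, try GAFF2 with RESP charges, then a crystal-fitted potential such as Williams W99. Look for intact hydrogen-bonded sheets and cell lengths within about 3 to 5% over 20 ns.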